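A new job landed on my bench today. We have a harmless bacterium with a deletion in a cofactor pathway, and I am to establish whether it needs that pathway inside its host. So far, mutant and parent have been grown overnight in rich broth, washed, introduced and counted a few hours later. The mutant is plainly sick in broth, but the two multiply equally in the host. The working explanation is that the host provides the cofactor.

Before crediting the host, I should ask what the cells brought with them. They can collect cofactor from broth, and a wash removes only what is outside. Because the molecule is recycled, a starting content Q lasts about log2(Q/Qmin) doublings, where Qmin is the least that supports growth in the host. That threshold could be far below the one in broth, so a sick culture can still be well stocked for my assay.

The essential change is therefore to the preculture. Here is my order of work.

1. I will check whether the mutant requires the cofactor in defined medium. If it does, leaving it out would give me no usable culture.
2. I will run a dilution series and pick a dose that caps yield while keeping cells viable.
3. I will grow mutant and parent at that dose and with plenty, so I can tell depletion from a change of medium.
4. I will test every inoculum with and without cofactor supplied during the assay. That dose needs its own titration and may be much higher.
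5. I will count after attachment or entry, record establishment separately, and compute doublings as log2(final count/initial count).
6. I will follow more generations, watching for growth to level off.

A defect confined to the depleted mutant and cured by add-back would point to carryover masking a requirement. Without rescue, I would consider starvation injury, failed delivery or another function for an intermediate, testing the last with early and late pathway blocks. If depleted cells keep up over many generations, the step is dispensable there, and host supply becomes worth investigating alongside cofactor-independent growth.

This reasoning draws on growth behavior in one species with one cofactor, so carryover is only a possibility I must exclude. For now I can write that no defect appeared over a few hours after broth preculture.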